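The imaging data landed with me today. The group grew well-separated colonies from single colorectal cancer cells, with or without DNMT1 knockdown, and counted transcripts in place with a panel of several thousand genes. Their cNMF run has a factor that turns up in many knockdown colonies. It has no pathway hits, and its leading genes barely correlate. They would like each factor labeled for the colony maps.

I am tempted to write "residual," but NMF can pool cells that derepress different genes, whichever instrument counted them. I'll shuffle each gene independently across cells and refit at the same rank. Compared with the shuffled factors, are this factor's top cells less alike, and does its usage better track each colony's observed expression spread around its centroid? If both hold at matched transcript counts and among knockdown colonies alone, and chromatin accessibility agrees, I'll label it an axis of transcriptional variability. The precedent is narrow and comes from sequencing, so my own null must decide.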